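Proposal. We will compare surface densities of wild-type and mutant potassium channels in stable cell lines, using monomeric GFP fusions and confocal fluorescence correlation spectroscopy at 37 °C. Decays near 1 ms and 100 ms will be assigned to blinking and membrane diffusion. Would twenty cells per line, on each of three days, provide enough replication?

Review. Tag-driven clustering is the familiar objection, but monomeric GFP addresses it. My concern is that the measurement extends beyond the compartment being quantified, and so adopts whatever lies alongside. Extracts of phytoplankton similarly overstate internal selenite by including what coats the cells. Channels just under the membrane could inflate your densities and conceal a trafficking defect, however many cells you record.

With adrenergic receptors, apparent millisecond blinking can be diffusion of intracellular, membrane-bound protein, without free tag. I can only suspect this for your channels, so pilot a few cells per line at normal and doubled pinhole diameters. If the fast time rises, adopt slow 2D plus fast 3D diffusion, multiplied by a microsecond photophysics term. Then choose the replication from the variability of the slow component.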